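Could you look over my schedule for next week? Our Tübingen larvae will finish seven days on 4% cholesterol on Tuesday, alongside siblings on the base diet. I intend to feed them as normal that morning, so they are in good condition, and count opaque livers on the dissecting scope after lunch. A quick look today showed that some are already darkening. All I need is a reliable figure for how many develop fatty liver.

Move the count to Thursday. After Tuesday's breakfast, transfer both groups to fresh water and keep them completely unfed for 48 hours before imaging. Although you might expect this to drain liver fat, it makes opacity more consistent. Counting on Tuesday could overlook around a third of responders, and Wednesday would be only slightly better.

Confirm that base-diet siblings stay transparent, because starvation can darken livers too, and report your figure as steatosis after a 48-hour fast. This interval has had limited testing, so photograph a few separately housed fish on all three days.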